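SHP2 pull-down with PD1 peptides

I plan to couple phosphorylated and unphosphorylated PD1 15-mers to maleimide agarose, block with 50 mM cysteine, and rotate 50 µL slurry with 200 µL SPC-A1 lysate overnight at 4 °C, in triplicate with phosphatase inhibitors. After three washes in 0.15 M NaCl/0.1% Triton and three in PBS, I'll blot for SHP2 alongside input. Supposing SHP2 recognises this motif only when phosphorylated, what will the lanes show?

The blot responds to any SHP2 left with the beads after washing, whether it is held by phosphotyrosine, the rest of the peptide or the support. The question is therefore whether another route could put enough SHP2 in the unphosphorylated lane to obscure the difference.

SHP2 could adsorb to the agarose or remain in trapped lysate. However, agarose is hydrophilic and binds little protein, cysteine caps the leftover maleimides, and six washes, three with detergent, should remove most loosely held material. Both resins also share the same support and blocking chemistry. If there were no phosphate-dependent recognition, adsorption would give similarly faint or blank lanes, with no preference for the phosphopeptide. To hide real binding, it would have to rival capture by SH2 domains on a densely coupled ligand, which is unlikely.

The phosphorylation state could also change overnight. Lysate phosphatases, including SHP2 itself, could strip the phosphopeptide, but cold and inhibitors should limit this, provided the mixture includes a tyrosine phosphatase inhibitor such as orthovanadate. The peptide is also likely to be in large excess over SHP2, so most of the phosphate would have to be lost. Conversely, kinases could phosphorylate the control peptide, but at 4 °C, with diluted endogenous ATP and none added, this should be slight.

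The expected result is an SHP2 band at about 68–70 kDa in the input, a clear band in the phosphorylated PD1 lane, and little or none in the unphosphorylated lane. Any faint control band would most likely be background. The phosphopeptide band's strength relative to input will depend on the fractions loaded. This pattern would show phosphorylation-dependent association of SHP2 with the motif in lysate, and the plan is suitable as it stands.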